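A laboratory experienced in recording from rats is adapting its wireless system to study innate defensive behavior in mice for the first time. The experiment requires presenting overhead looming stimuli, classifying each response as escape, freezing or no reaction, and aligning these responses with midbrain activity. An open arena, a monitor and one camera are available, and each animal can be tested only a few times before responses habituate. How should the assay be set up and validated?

Validate the behavior in unimplanted mice first, then with dummy headstages, because rat hardware can slow escape and mimic freezing. Keep total head load below roughly 10% of body weight. Before using up looming trials, film from the side for mice propping the device on the floor or wall, which makes rest and freezing look alike even to human scorers. If they do, lighten it or use a counterbalanced tether, then recheck.

Use a roughly 50 cm arena with a shelter and the monitor 30 to 40 cm overhead. Film from below in infrared at 60 fps. After ten minutes of acclimation, trigger five dark discs, each expanding from 2 to 20 degrees in 250 ms, when the mouse is away from shelter. Allow about three trials, minutes apart. Record photodiode and camera pulses on the neural clock.

Predefine escape as a rapid shelter-directed run, freezing as at least one second of immobility, and no reaction as neither. Once posture is normal, check these labels against blank trials and two blinded scorers.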